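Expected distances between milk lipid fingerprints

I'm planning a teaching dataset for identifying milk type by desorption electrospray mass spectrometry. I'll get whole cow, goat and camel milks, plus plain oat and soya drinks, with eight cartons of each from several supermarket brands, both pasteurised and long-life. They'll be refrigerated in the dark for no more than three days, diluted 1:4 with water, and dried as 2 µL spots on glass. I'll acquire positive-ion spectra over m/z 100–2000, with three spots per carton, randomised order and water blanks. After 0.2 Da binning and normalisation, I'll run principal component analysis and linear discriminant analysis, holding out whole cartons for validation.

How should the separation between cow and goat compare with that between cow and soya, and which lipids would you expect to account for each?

I start with what the spray will extract, which in positive mode should be largely triglycerides and some phosphatidylcholines, alongside sugars. Cow and goat both make ruminant fat rich in short and saturated chains, whereas soya oil is dominated by unsaturated eighteen-carbon chains.

Could processing or supplier outweigh that? Long-life heating modifies proteins and lactose, homogenisation changes the droplet surface, and feed shifts fatty acid proportions. None comes close to making milk fat resemble soya oil. They could broaden the cow and goat clusters, but mixed brands and treatments make a false species difference unlikely.

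Then I consider the handling. Brief dark refrigeration should cause little lipolysis, and water dilutes the droplets without changing their fat. Glass and milk salts favour sodium and potassium adducts, while carton additives and pipette tips contribute background. Drying makes uneven rings and exposes soya's polyunsaturated lipids to oxidation, so I would sample across each spot and run slides promptly. These effects should redistribute intensity without reversing the distances, and 0.2 Da bins still separate lipids differing by one double bond.

I expect cow and soya to separate much more widely than cow and goat. Soya should show linoleate-rich triglycerides such as 52:4 and 54:6, near m/z 877.7 and 901.7 as sodium adducts, plus phosphatidylcholines 34:2 and 36:4. Cow should show shorter, butyrate-containing triglycerides such as 36:0 and 38:0, near 661.5 and 689.6. Goat will share most cow peaks but favour species containing caprylic and capric acids, roughly 38–44 acyl carbons. Those two should sit close together in PCA, with discriminant analysis probably resolving them and most errors falling among the animal milks.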